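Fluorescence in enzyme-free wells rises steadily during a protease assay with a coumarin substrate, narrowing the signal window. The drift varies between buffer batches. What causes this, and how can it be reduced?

The likeliest cause is protease contamination of the buffer, from microbial growth, an additive such as BSA, or enzyme carried over on shared equipment. Peptide AMC amides are quite stable near neutral pH, so drift that follows the buffer batch usually means something is cleaving them. Make fresh buffer with clean water and stocks, filter it at 0.2 µm and freeze aliquots. Filtering an old batch won't remove proteases already in it. Use disposable reservoirs, and try protease-free BSA or replace it with 0.01% Triton X-100.

Chemical hydrolysis comes next, and would be my first suspect if your substrate is a coumarin ester. It speeds up with pH, temperature and nucleophiles such as Tris and thiols. Check each batch's pH at assay temperature, try HEPES, add reducing agent fresh and use the lowest pH your enzyme comfortably tolerates. Keep the substrate in dry DMSO aliquots in the dark and dilute it just before use.

To tell these apart, run substrate for an hour in a good batch, a bad batch, the bad batch with an inhibitor cocktail, and the bad batch heated to 95 °C for ten minutes and cooled. If heat or inhibitors reduce the drift, it is enzymatic. If neither does and it increases with pH, it is chemical. Leave out one additive at a time on the same plate to find the source.

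Include buffer alone and free coumarin wells too. Drift in these points to buffer fluorescence, temperature changes or evaporation, so equilibrate the reagents and seal the plate. For AMC, excitation near 380 nm and emission near 460 nm keep the background from uncleaved substrate low.

If some drift remains, read kinetically and subtract the slope of blanks from the same buffer batch, aiming for less than 5% of the enzyme rate. You can also widen the window by lowering the substrate to around Km, or by using more enzyme with a shorter read.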